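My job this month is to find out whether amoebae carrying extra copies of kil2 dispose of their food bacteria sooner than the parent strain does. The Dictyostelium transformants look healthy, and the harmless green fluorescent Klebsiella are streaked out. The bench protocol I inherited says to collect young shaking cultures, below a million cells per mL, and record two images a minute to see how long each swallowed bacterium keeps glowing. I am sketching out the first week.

The natural first move is to compare those young cultures directly. But the parent probably needs just 3–5 minutes per bacterium, so I could easily miss an improvement. Growth to 2–5 × 10⁶ cells/mL can stretch that to around 17 minutes. Since that isn't guaranteed for our strain, week one goes to testing the parent across that range. I want the least crowded culture giving a 15–20 minute median with motility and feeding intact. Only then will I compare lines, both harvested at that count, and claim nothing about sparse cells.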